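Block N-type calcium channels in certain mouse dendrites, and more calcium enters. These channels normally activate potassium channels that end the voltage spike. Without them the spike lasts longer, and other calcium channels more than make up the loss.

Likewise, methotrexate exposes folate metabolism's role in helping stressed zebrafish beta cells recover from oxidation when given for an hour, but obscures it when given for eight, possibly by also inhibiting NAD kinase. In each case, the readout seems to reflect more than the step being blocked.

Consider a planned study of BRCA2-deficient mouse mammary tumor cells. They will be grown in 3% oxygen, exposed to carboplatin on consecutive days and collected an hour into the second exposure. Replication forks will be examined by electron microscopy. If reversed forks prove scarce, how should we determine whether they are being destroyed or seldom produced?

A count set by both supply and removal is hard to dissect with an inhibitor, since any influence on supply will be read as removal. Mirin, the customary choice, would stop MRE11 digesting reversed arms. But just as the calcium channel is tied to the spike, MRE11 is tied to gap-forming repriming, which competes with reversal and which the first exposure may stimulate. Degradation could then be overstated. Neither parallel predicts that direction, which comes from knowledge of forks.

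In cisplatin-pre-dosed BRCA1-null cells, mirin reduces detectable gaps and restores reversal even without extensive degradation, perhaps by redirecting forks. For these mouse cells that is a suspicion to test. Measure nascent-tract shortening in DNA fibers after one and two exposures, with and without mirin. Score reversal and internal gaps without mirin under both schedules, including a BRCA2-restored line. Conclude degradation if mirin rescues both short tracts and reversal. Favor suppressed formation if repeated exposure leaves tracts intact, adds gaps and lowers reversal in the restored line too.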